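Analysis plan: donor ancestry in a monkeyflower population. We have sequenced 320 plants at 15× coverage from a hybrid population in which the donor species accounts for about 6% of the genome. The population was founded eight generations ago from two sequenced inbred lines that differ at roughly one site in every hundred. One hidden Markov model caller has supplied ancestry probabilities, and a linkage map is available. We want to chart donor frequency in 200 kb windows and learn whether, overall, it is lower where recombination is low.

We will use the existing calls and an ordinary windowed analysis.

Windows this small would be doubtful for rare ancestry dating back thousands of generations. Callers then miss short tracts, especially where recombination is high, and the averaged map partly reflects ease of detection. Here, eight generations give tracts on the order of 1/8 Morgan, or about 12 cM. Even in highly recombining regions, a typical tract covers thousands of known differences between the founders. Detection should be nearly complete, so there is no need to establish the resolution by comparing several callers.

1. Retain sites at which the founders are homozygous for different alleles. Mask repeats and regions of abnormal depth, and remove failed or duplicated samples.
2. Calculate each plant's donor fraction at each site as P(homozygous donor) + 0.5 × P(heterozygous).
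3. Average across plants and then within each 200 kb window. Drop windows that are mostly masked, and plot the rest along each chromosome.
4. Interpolate the linkage map at the window boundaries, and divide genetic length by physical length to obtain cM/Mb.
5. Calculate the Spearman correlation between donor frequency and recombination rate.
6. Obtain a 95% confidence interval by jackknifing over chromosomes, leaving out one at a time. Neighboring windows share tracts, so they cannot be counted as independent observations.
7. Repeat the calculation with gene density as a covariate, since it may vary with both recombination and the strength of selection.

A positive correlation whose interval excludes zero will support selection against donor ancestry, because drift has no systematic relationship with recombination. An interval spanning zero will be reported as no clear evidence of an association. Since long tracts tie many windows together, we will describe any dip as a depleted region without attributing it to a single gene.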